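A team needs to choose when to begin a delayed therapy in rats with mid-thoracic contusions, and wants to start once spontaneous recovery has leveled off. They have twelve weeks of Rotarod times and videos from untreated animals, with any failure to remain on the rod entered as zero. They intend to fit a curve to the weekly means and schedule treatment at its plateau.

Each weekly mean combines ability with willingness. Let m(t) be the true mean latency in week t, and p(t) the fraction refusing regardless of ability. Refusers contribute zeros, so the plotted curve is [1 − p(t)] × m(t).

Refusal can involve a third to a half of trained rats. If ability stayed at 80 s while refusal eased from a half to a quarter, the curve would climb from 40 s to 60 s without any recovery. Growing refusal could equally create a false plateau.

Finding m(t) thus requires observing participation separately. Before refitting, define an attempt as forepaw grasp with effort, which a thoracic lesion should permit. Code the videos blind to week. Average each rat's attempted trials, keeping zeros where it tried and failed, and mark sessions without attempts as missing. Fit a repeated-measures curve and plot p(t) beside it.

Because refusal might itself signal impairment, compare this plateau with the one from the original scoring. The criterion lacks validation, so check it with another rater, and let open-field scores set the date if participation is poor.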